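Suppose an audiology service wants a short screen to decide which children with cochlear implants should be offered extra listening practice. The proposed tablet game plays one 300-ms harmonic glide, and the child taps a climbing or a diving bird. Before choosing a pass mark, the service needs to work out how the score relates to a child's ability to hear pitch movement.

Start with how an answer arises. Children label shallow glides partly by overall height, which we can sketch as:

P("up") = F(a × signed rate + b × height + c), with F increasing.

The screen should measure a, but accuracy also depends on b. Moving the lowest fundamental frequency from 100 to 150 Hz helps rises and hurts falls by roughly 15–30 percentage points. Randomising height makes it useless without making b zero. Implant users also often label steep falls "up", so even large glides can mislead.

Now give three glides the same endpoints. Their height terms are equal and cancel in any comparison, leaving direction. This yields the task: play a reference and two candidates, one reversed, and ask which differs. In practice, it largely removes both biases. Use 300-ms gaps, draw the base from 100–150 Hz between trials, and vary each glide's level by ±3 dB.

Read the threshold rate at d′ = 0.77. Were naming essential, labels with matched rise and fall ranges would give similar thresholds there. Referral needs no naming, so build the screen around picking the odd bird.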